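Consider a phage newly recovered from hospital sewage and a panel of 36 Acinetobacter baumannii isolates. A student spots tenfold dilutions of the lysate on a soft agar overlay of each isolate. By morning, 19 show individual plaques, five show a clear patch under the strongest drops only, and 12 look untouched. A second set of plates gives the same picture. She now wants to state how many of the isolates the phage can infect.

The plates establish 19 hosts and leave 17 isolates undecided. In A. baumannii, a phage can multiply in broth on a strain whose lawn it never marks, and a clear patch can arise with or without multiplication. More plates simply reproduce the bias. Capsule production differs between agar and broth, although this is not a proven explanation.

The undecided isolates need serial passage in liquid. First choose an indicator, a strain on which the phage makes countable plaques. This choice matters most, because progeny plated on the test isolate could remain invisible. One of the 19 will serve, and it need not be the propagation host.

Dilute an overnight culture of each undecided isolate 1:100 into 6 ml LB, add phage to about 10^4 PFU/ml, and shake in triplicate at 37°C. Alongside, run a known host, phage alone to measure carryover, and each isolate alone to expose prophages or inhibitors that affect the indicator. Grow for three days, transferring 1:100 into fresh broth daily. Sample before each transfer and at the end, filter out the cells, and titre on the indicator.

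Without multiplication, a starting titre P0 falls to at most P0/100^k after k transfers. Two transfers leave about 1 PFU/ml, whereas a 5 µl spot has a detection limit of 200 PFU/ml. Titres that stay detectable and well above carryover, with clean controls, therefore mean "replicates in liquid". Loss of a phage that thrives on the known host means "no infection detected". A late rise, or one in a single replicate, may reflect mutants and should be retested from the original stock. Report agar and broth results separately.

Turbidity cannot replace titration, since phages can multiply without slowing a culture. How often lawns miss hosts is poorly established, so the student should calculate that fraction for her own phage.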